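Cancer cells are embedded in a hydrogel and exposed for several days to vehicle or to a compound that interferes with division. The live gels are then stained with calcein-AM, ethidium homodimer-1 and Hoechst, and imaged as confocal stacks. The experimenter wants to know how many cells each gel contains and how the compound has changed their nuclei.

Consider what each cell contributes to the Hoechst image. Let I cells have intact nuclei, F have fragmented nuclei averaging k pieces, and U have no detectable nucleus. The true count is N = I + F + U, whereas nuclear segmentation finds I + kF objects. Its error is therefore (k − 1)F − U.

Both terms are negligible in healthy cultures. After treatment, U can approach half of N, although that magnitude rests on limited evidence with high-dose FDI-6. Ethidium may leave these cells unlabeled, and surplus fragments can conceal the shortfall.

Because U contributes nothing to Hoechst, N must come from another channel. Segment calcein bodies without nuclear seeds, add ethidium-positive dead cells, and flag bodies visible only in transmitted light. Tally inseparable colonies separately. Then segment DNA independently, assign pieces to their enclosing bodies, and retain bodies that receive none.

Report N, F/N and f = U/N. Nuclear measurements describe only the fraction 1 − f. Verify N by blinded manual counting, and use another DNA dye after fixation before concluding that DNA is gone.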